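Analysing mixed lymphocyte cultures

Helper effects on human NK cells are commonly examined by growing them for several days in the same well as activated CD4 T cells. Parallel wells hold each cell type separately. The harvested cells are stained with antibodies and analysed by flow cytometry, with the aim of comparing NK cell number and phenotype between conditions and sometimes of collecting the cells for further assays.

The familiar CD3−CD56+ definition is unsafe in these cultures. Contact can move CD3 onto a sizeable minority of NK cells, and dim CD4 may accompany it. Excluding such cells lowers apparent yield and probably removes many that received help.

Mark NK cells with CFSE before setting up any condition. After culture, break up conjugates with EDTA and pipetting, gate live singlets, and select labelled cells that express NK markers, allowing for dye dilution. Where no label was used, take CD56+ cells positive for NKp46 or CD16.

Examine CD3 and CD4 at the end. Negative and dim events both belong in the NK gate, and only events as bright as the well's own T cells are removed. Boundaries from NK-only or fluorescence-minus-one controls sit too low. Count all conditions this way, and give each donor's loss under strict gating as 1 − (strict count/inclusive count).

Evidence is confined to autologous, bead-activated T cells, and CD4 transfer is inferred. Check for the shift by comparing labelled NK cells from mixed and unmixed wells.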